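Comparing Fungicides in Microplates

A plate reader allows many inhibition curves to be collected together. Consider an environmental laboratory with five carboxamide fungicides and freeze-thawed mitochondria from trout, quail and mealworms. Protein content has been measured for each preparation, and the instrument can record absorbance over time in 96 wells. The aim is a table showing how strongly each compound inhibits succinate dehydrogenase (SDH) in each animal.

Most people would first load equal protein per well and follow dichlorophenolindophenol reduction with decylubiquinone. However, added quinone competes with carboxamides. For simple competition, IC50 = Ki × (1 + [Q]/Km), and the Km for quinone can differ among animals, so even the ranking may mislead. Measure succinate:cytochrome c reductase, which works on endogenous quinone.

1. Prepare 25 mM phosphate, pH 7.6, containing 0.1 mM EDTA, 1 mM cyanide and 3 µM rotenone. Include neither quinone nor antimycin.
2. Use a pilot plate to find dilutions giving similar uninhibited SDH activity. Otherwise, differences in loading can pass for differences in sensitivity.
3. Preincubate the membranes with 10 mM succinate and then with fungicide, covering nanomolar to several hundred micromolar concentrations where soluble. Give all wells equal DMSO, since it slows respiratory enzymes. Include vehicle wells and 20 mM malonate wells for each preparation.
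4. Dispense oxidized cytochrome c to 50 µM and take the initial linear rise at 550 nm.
5. Subtract the malonate rate and fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the corrected vehicle rate and h is the slope.
6. Run companion plates with 20 mM glycerol-3-phosphate replacing succinate, for every compound in every animal. This route shares native quinone and complex III but bypasses SDH. A much higher IC50, usually over tenfold, assigns the succinate effect to SDH.
7. Where companion wells show inhibition, assay glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase. The latter is only indicative because it needs added quinol. If a control IC50 nears the succinate value, report that SDH and complex III may both contribute.

The size of the quinone bias for SDH is uncertain. To gauge it, add 80 µM decylubiquinone to partly inhibited and vehicle wells and see how far percent inhibition falls.

These IC50s describe the coupled pathway and give neither binding constants nor animal toxicity. Choose a defined quinone titration for Ki, for purified enzyme, or when complex III is defective or more sensitive.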